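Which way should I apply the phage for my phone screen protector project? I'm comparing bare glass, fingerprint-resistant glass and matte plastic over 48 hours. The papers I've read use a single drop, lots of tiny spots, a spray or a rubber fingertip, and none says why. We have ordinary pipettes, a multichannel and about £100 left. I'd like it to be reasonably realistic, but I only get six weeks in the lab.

I'd use lots of tiny spots: five 2 µL drops per coupon. They resemble small splashes, dry quickly and deliver a known dose with the pipettes you have. Use the multichannel if it is accurate at that volume and its spacing fits your coupons, and reverse pipette for consistency.

A single drop is easiest, but exaggerates differences in drying time. Spraying mimics a sneeze but gives uneven doses and can contaminate your host cultures. A fingertip is best for studying touch transfer, but each material would pick up a different amount.

Even tiny drops bead on fingerprint-resistant glass and spread on bare glass, and more densely packed phage may last longer. That is part of a real splash, so keep the drops identical, photograph them beside a ruler and report PFU per mm² wetted. To check whether density explains a gap, adjust concentrations to match it across materials in an extra run.

Start with about 10⁸ PFU/mL, giving 10⁶ per coupon, and add 0.3% BSA to mimic grime. Sample triplicates as soon as they are dry, then at 2, 6, 24 and 48 hours, making 45 coupons plus a blank of each material. Compare each surface with its own just-dry count. Tempered protectors shatter when cut, so mark out squares and recover each once, using the same swabbing routine throughout.

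Spend the money on protectors, a humidity logger and a sealable box. Use two weeks to pilot recovery and timing, three for independent runs, and keep one spare.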